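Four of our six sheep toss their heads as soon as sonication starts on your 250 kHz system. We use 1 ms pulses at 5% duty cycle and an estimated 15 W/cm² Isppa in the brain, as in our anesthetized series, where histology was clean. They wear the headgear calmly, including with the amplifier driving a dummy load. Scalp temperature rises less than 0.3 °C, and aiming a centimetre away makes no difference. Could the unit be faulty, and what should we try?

A fault is unlikely. Your anesthetized intensity is probably more than most awake sheep tolerate, even without heating or damage. The cause is uncertain: they may feel it in the scalp, which gets the beam before the skull attenuates it, or hear the 50 Hz pulsing. Both fit the silent dummy load and indifference to aim.

- Test each sheep for about ten seconds, lowering the intensity until it stays undisturbed. Expect roughly 5 W/cm², occasionally much less. Match that in off-target controls and confirm your effect survives.
- Recouple with bubble-free gel, fade each train in, and ramp each pulse, starting with 0.25 ms per edge. If needed, try 5 ms pulses at 10 Hz with 1 ms ramps, though that changes the stimulus and needs retesting.
- Add masking sound matched to the repetition rate, including during shams.

If ramping helps at matched energy, hearing likely contributes. If tossing persists at low intensity, pause those animals and have the output checked by hydrophone for onset overshoot.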